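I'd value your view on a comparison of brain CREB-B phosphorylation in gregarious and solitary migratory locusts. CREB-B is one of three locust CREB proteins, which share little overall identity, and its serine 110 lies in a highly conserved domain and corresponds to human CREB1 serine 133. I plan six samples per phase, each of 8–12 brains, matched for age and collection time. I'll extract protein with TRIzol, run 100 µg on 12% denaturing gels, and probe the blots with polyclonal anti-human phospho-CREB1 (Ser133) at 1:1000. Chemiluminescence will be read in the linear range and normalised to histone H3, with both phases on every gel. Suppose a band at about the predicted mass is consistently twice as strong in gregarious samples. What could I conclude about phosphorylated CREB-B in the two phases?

The reagent I would examine first is the antibody, since it was raised against a human sequence and you have three locust CREBs. What matters, though, is the short phosphorylated epitope, and that lies in the domain CREB-B conserves. The other two proteins are divergent, and membership of the family mainly reflects a shared DNA-binding domain, so they need not carry this site. An unrelated kinase substrate could cross-react, but it would have to resemble the epitope, migrate at the same mass and supply much of the signal. That is considerably less likely than recognition of the true orthologue. Loss of the band after CREB-B knockdown would be the direct confirmation, as phosphatase treatment would establish only phospho-specificity.

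TRIzol also does more than extract. It rapidly denatures phosphatases and kinases, which helps you, and phosphoserine survives the procedure. Its drawback is a protein pellet that can redissolve incompletely, potentially recovering histones and CREB-B unequally. To create your result, that bias would have to differ twofold between phases across six pools each. With the same tissue processed in parallel and fully dissolved in SDS, scatter is much more likely than such a bias.

Histone H3 could saturate at a 100 µg load, but reading both bands within their linear ranges addresses that. Total H3 is a sensible reference for a nuclear protein, and a 12% gel resolves it provided you do not run the front off.

You could conclude that gregarious brains contain about twice as much Ser110-phosphorylated CREB-B, relative to H3, as solitary brains, with the band identified by its conserved epitope and size. This could reflect more CREB-B protein, a larger phosphorylated fraction or both, and a total CREB-B blot would separate those. The result associates phosphorylated CREB-B with phase, without showing that it causes the behavioural difference.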